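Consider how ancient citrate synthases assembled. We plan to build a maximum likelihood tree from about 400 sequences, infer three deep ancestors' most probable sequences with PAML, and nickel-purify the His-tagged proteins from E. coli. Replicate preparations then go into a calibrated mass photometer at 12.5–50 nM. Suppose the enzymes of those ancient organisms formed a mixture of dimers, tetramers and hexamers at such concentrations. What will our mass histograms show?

Your instrument will measure reconstructions, so the main question is whether they retain the ancient behaviour. Deep ancestors will contain some wrongly inferred residues, and a few interface substitutions can change assembly. However, errors concentrate at variable positions, often where the alternatives are functionally similar. To erase the mixture, they would have to shift association strongly enough for one species to dominate throughout your concentration range. That could happen in one ancestor, but is less likely in all three. Testing versions with the plausible alternative residues at ambiguous sites would show how robust each result is.

Dilution to nanomolar levels can also dissociate complexes, but you have supposed that the mixture exists at these very concentrations, so it should persist in a suitable buffer. All three species are comfortably above the detection limit and far enough apart to resolve.

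I would expect three peaks, at roughly 90–100, 180–200 and 270–300 kDa for a tagged subunit of about 45–50 kDa, with little monomer. If the species exchange readily, the larger ones should gain somewhat between 12.5 and 50 nM. Peak areas count particles, so weight them by two, four and six to obtain subunit fractions, and trust the presence of a mixture more than its exact ancestral proportions.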